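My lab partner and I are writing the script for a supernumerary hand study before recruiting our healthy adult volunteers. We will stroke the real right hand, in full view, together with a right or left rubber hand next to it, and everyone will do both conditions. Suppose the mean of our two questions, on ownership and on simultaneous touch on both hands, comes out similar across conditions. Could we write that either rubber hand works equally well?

You could end up declaring side irrelevant when ownership really does depend on it. Swapping in a left rubber hand brings ownership ratings down, whereas the feeling of being touched on both hands still gets high ratings. Taking their mean cuts the ownership gap roughly in half and can leave it undetected.

Delete the averaging line from your script and give touch its own table. Make the paired right-versus-left comparison of ownership your main analysis, and base your statement about the two rubber hands on that result.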